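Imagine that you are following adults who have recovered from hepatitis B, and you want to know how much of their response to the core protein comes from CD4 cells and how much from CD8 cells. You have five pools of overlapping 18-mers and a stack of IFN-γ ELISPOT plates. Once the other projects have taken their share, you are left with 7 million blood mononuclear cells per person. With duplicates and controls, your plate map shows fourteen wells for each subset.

At half a million starting cells per well, you seem to have enough for only one subset. Split the tube and do two depletions, and you get seven wells each. But look at what you have just thrown away. Those beads are carrying working CD8 cells! Plate them, beads and all, with no presenting cells added, and you can expect about the same count as from a CD4-depleted sample. They probably show the peptide to their neighbours.

So you add anti-CD8 beads to the whole tube. What sticks is your CD8 assay, and what doesn't is your CD4 assay. Put each in 1.4 ml, plate 100 microlitres per well, and there are your fourteen wells, twice over.

Now, CD4 cells want different treatment. Keep them off beads, and give them 0.33 micrograms per ml of each peptide, against the 3.3 that CD8 cells need. Break either rule and you may see only a third of your CD4 spots.

That figure is tentative, and so is the sensitivity for borderline CD8 responses. Take some known responders first, titrate both fractions, and check your bound cells against an ordinary CD4 depletion.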